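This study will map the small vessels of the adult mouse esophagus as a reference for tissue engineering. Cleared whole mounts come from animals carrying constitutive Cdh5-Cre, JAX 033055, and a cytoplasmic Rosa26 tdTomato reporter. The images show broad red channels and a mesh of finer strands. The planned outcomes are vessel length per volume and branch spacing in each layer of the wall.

Vessels will be defined by CD31 staining and tubular shape, because some red strands may be sensory axons. The esophagus receives fibers from nodose and dorsal root ganglia, where this driver recombines in nearly every neuron. Transient promoter activity in the embryo is the likely explanation, and the resulting label persists for life. Tracing all fluorescence could therefore inflate length and create false branches.

Before tracing, we will section nodose ganglia and lumbar and thoracic dorsal root ganglia from several untreated adults. After staining for NeuN and CD31, we will divide reporter-positive neurons by all neurons counted in each ganglion. Vessels will confirm that the reporter works, and reporter-negative littermates will set background. Stellate ganglia will be scored separately, since their sympathetic neurons should be negative and cannot stand in for sensory neurons.

These counts are necessary because the pattern is established for only one strain and allele. If reporter-based tracing remains essential, we will evaluate Tie2-Cre, JAX 008863. It spares dorsal root ganglion neurons but marks blood lineages, and we will check its nodose ganglia directly.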